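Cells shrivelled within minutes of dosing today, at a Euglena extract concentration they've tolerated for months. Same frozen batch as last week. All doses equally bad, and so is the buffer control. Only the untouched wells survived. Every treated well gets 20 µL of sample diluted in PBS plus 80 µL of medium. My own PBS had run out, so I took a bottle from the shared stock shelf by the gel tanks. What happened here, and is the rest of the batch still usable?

You almost certainly picked up 10× PBS. At 20 µL in 100 µL, that makes the wells about 2.8 times isotonic, enough to shrivel cells within minutes, buffer control included. Check the label, or compare its conductivity with known 1× PBS. Given the shelf, it could also be concentrated running buffer.

The frozen batch should be fine, provided that bottle's contents never went into it. Discard today's dilutions and the plate, then repeat with a fresh aliquot and sterile, culture grade 1× PBS. Try the new buffer alone on a spare well for 15 minutes before committing more extract. Avoid diluting the shared bottle for reuse, as it is unlikely to be sterile.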